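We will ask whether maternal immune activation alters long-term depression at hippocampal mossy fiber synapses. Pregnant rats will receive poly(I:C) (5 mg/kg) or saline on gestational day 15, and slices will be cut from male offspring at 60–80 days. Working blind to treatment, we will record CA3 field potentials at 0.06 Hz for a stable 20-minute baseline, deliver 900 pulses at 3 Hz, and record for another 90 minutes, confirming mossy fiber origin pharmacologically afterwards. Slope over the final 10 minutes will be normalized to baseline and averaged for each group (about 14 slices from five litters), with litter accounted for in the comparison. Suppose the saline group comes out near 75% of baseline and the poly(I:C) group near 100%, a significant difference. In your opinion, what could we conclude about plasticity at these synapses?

A mean of 100% could come from slices that all stayed near baseline, or from some that depressed while others potentiated. Blinding, stable baselines and pharmacological confirmation would look equally good in both cases. If you ended up wrongly reporting that these synapses had lost their plasticity, the averaging is the step I would suspect.

Cancellation would require substantial potentiation. If half the poly(I:C) slices depressed normally to 75%, the rest would have to reach about 125%, which is well within the range of mossy fibers. Your protocol also offers a route to it. Five minutes at 3 Hz strongly facilitates release and loads the terminals with calcium, and lasting change depends on the balance between mGluR2-linked depression and calcium- and cAMP-driven potentiation. A treatment that shifts this balance could carry some slices into potentiation, particularly as poly(I:C) affects litters unevenly. I therefore consider a mixture a serious possibility, although the means cannot tell us whether it occurred. Accounting for litter protects the significance test without answering this question.

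Slow drift over 90 minutes could also make individual slices look potentiated or depressed. It is unlikely to produce a 25-point difference between blinded groups with stable baselines, but it matters when classifying single slices, so check the fiber volley and use recordings without induction to define the normal spread.

You could conclude that maternal immune activation alters the response to this protocol, removing the net depression in adult male offspring. You could not yet conclude that LTD is abolished or that the synapses are less plastic. Plot every slice's time course and final value, labeled by litter. A tight cluster around 100% would support failure of LTD with this protocol. Stable changes on both sides, beyond ordinary drift, would mean that plasticity persists and its direction has changed in some slices.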